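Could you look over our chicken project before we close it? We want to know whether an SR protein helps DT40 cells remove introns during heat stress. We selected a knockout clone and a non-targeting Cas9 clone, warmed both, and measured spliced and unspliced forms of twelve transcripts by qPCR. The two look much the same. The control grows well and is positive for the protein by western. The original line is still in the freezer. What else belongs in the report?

The customary report would say that the protein is dispensable, but that assumes your control has a normal supply. Selected clones can stay healthy and western-positive on a small share of it, so you may have compared little protein with none.

1. Thaw the original line first. Heat it alongside the knockout and any control clones, then quantify the protein on one membrane against twofold dilutions of parental lysate. Include loading and heat-response markers.

2. Repeat the qPCR with parental cells and a control that matches them. Calculate spliced/(spliced + unspliced), and include several known targets if available.

3. Re-express the protein in the knockout at doses rising to the parental amount. Also deplete it briefly in the original line, since the clones may have adapted.

4. If the control is low or unmeasured, report only that these clones did not differ detectably, leaving the normal role open.

Reduced expression in controls is documented in just one line, so your blot must decide whether it applies. With a matching control, responsive known targets and agreement from acute depletion, your negative result would be convincing for these conditions.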